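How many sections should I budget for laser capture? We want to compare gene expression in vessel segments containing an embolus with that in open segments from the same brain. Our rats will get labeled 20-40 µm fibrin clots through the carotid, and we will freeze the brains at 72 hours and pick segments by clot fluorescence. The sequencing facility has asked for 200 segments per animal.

Small fibrin clots can disappear from rat brain within a day, so at 72 hours no amount of sectioning may supply your targets. This is not well established across preparations, so check yours straight after injection and 1, 3, 6 and 24 hours later. In that pilot, include a modest, known number of contrasting polystyrene beads to distinguish failed delivery from clearance. Choose a time when clots are still plentiful, then divide 200 by the usable clot-bearing segments per section. A three-day profile would probably need beads, and would describe the response to beads.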